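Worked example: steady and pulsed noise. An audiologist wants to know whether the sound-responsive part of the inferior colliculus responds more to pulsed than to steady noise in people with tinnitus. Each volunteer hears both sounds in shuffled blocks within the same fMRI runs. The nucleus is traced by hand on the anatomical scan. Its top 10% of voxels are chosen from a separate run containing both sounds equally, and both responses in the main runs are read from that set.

An amplitude from a small nucleus is an average over very few voxels, so it depends on which ones are admitted. At 2 mm resolution, the top tenth of a template colliculus is only about three voxels.

This causes trouble when the two sides of a comparison are measured in different voxels. Patients and controls each have their own tracings, and an apparent tinnitus increase can vanish when a common template and fixed voxel set replace tracings and per-condition selection. The evidence is slim, but the outline seems to count most and can move patients more than controls. A group claim therefore calls for varying outline and selection separately.

Here, however, both responses come from one voxel set in the same person, chosen from independent data that favor neither sound by design. A generous tracing is equally generous for both sounds, and neither gets to pick its own best voxels. The ordinary paired analysis is appropriate.

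1. Correct for head motion, align the selection run with the main runs, and confirm that the chosen voxels lie within the colliculus.
2. Fit the usual linear model to the main runs, with one regressor for each sound and the customary motion and drift terms.
3. For each person and sound, average the coefficients over the chosen voxels.
4. Calculate percent signal change as 100 × mean condition coefficient / mean baseline signal in those same voxels.
5. Subtract each person's steady-noise response from their pulsed-noise response, and plot the differences to look for outliers.
6. Run a paired t-test, with t = mean difference / (standard deviation of the differences / √n) and n − 1 degrees of freedom, where n is the number of volunteers.
7. Report both condition means and the mean difference with its 95% confidence interval.

The result answers the audiologist's question about how this responsive tissue treats the two sounds in people with tinnitus.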